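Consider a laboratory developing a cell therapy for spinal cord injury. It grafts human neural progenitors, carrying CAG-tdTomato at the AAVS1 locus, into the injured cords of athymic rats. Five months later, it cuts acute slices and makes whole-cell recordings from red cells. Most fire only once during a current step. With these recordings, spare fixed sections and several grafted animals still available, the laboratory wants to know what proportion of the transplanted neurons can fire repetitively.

The recordings describe only cells that were still red. Progenitors can silence a transgene as they become neurons, even at a safe harbor such as AAVS1. If expression falls with maturation, the experimenter passes over the best-developed neurons and underestimates both firing and connectivity. Evidence for this bias is limited and qualitative, so its size must be measured in each preparation.

First, verify that nearly all the starting cells fluoresce, and differentiate a sister culture to watch for fading.

Second, find the graft without using tdTomato. Stain for human nuclear antigen or STEM121, together with NeuN or MAP2 and the immature markers SOX2 and DCX.

Third, and most importantly, mark human neurons with the red channel hidden. Then reveal it and grade each as bright, dim or negative. For every rat, calculate f, the fraction bright enough to patch. Use native fluorescence calibrated against live slices, since antibody amplification reveals cells that were invisible at the rig.

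Fourth, compare visibility in immature and mature cells, at several graft ages if possible. Poorer visibility among mature cells indicates biased sampling.

Fifth, fill recorded cells, including dim ones, with a contrasting dye. Note their brightness and whether they lie in the graft core or among host cells, then stain to confirm that they are human neurons.

Sixth, calculate the overall proportion firing repetitively as p = f × v + (1 − f) × u, where v and u are the proportions among visible and invisible neurons. With u unknown, p lies between f × v and f × v + 1 − f, before sampling error. Hypothetically, f = 0.6 and v = 0.25 permit anything from 15% to 55%.

Finally, measure u by patching dark cells within the graft and confirming their human origin afterward.

Unless nearly all human neurons prove visible, attribute the original results to tdTomato-positive cells and state that more mature neurons may have been missed. Reporter loss alone does not establish maturity, because human neurons develop slowly.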